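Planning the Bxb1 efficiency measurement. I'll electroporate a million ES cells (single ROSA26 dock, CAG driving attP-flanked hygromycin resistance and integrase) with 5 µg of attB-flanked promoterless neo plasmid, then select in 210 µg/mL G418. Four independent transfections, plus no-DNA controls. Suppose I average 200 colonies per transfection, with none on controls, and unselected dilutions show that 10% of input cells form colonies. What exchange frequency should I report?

Your G418 colonies tell you that neo has acquired a promoter, so it is worth asking what could supply one apart from exchange at the dock. The no-DNA plates exclude spontaneous resistance and incomplete killing, but cannot show what the plasmid does by itself.

If Bxb1 were completely inactive, you would see only random integrations that happened to trap an active gene. As a rough estimate, 100,000 surviving colony-forming cells might give tens to a few hundred random integrants, of which perhaps a percent or a few would express promoterless neo. That means zero to several colonies per transfection. You would need about 100 to change your answer twofold, so this is probably a small correction. Putting the same donor into parental cells without the dock would measure it directly.

The other possibility is recombination at only the upstream attP, which would place neo behind CAG while retaining the backbone and old cassette. However, the remaining attB and attP would then sit on the same molecule, with integrase still around, which favours completing the exchange. I would expect incomplete events to be a minority. PCR across both junctions and hygromycin sensitivity in a couple of dozen clones would establish that fraction.

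I would report about 2 × 10⁻³, or 0.2%, per surviving colony-forming cell, which is 200 colonies divided by 100,000. This assumes that your unselected dilutions came from the electroporated suspension and that the 200 represents the whole transfection. Give the yield per input cell alongside it, which is 2 × 10⁻⁴, or 0.02%, and state both denominators. Describe it as the frequency of G418-resistant colonies until the clones are genotyped, then multiply by the fraction correctly exchanged, which I expect to be close to one.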